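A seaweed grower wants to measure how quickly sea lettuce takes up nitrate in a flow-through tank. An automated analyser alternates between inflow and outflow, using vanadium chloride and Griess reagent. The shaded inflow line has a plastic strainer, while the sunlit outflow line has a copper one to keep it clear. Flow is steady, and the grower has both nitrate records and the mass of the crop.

Replace the copper strainer with a polymer filter in a plastic holder, and measure again before calculating uptake.

The reason follows from the mass balance. At steady state, uptake per unit mass is U = Q(Cin − Cout)/M, where Q is flow and M is crop mass. However, the outflow sample picks up copper, which vanadium reduces to Cu(I). This hampers nitrate reduction and is thought to break down the diazonium intermediate before dye forms. If a fraction b of the signal disappears, the analyser reports (1 − b)Cout. Substitution gives:

Apparent uptake = U + QbCout/M.

The seaweed thus gets credit for lost colour. With b plausibly around a third, even an empty tank would seem to consume nitrate. Calibration solutions fed directly to the analyser cannot expose this.

To assess the old records, sample the same fresh outflow repeatedly through both fittings, keeping the normal pause between draws. Calculate b = 1 − copper reading/plastic reading. If it exceeds replicate scatter, set those records aside, since b need not have stayed constant. Control future fouling by changing filters regularly.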